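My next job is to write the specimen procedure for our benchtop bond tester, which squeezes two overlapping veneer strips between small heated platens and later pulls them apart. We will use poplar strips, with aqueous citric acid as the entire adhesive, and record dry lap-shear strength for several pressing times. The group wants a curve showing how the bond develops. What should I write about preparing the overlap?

I would ordinarily brush both strips, but in hot-pressed poplar panels two equally acid-treated faces delaminate severely, while treated against bare bonds well. Double coating could leave me plotting bad joints at every time point. The failure is only briefly documented, and it could reflect either placement or total acid, so I can't trust halved coats. Since our tester differs from a panel press, I'll first compare both arrangements for separation and dry shear. Unless they perform equally, my procedure will specify about 134 g/m² of 50% solution on one strip only.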